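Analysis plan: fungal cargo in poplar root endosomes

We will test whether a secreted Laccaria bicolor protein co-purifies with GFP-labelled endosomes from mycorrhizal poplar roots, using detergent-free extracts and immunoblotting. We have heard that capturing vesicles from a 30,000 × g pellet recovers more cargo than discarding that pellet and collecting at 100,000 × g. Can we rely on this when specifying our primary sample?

Rationale. In Nicotiana benthamiana, discarding the slower pellet loses most of the tagged Phytophthora infestans RXLR effector recoverable with clathrin or Ara6. The loss goes unnoticed on crude blots, where both pellets show bait and effector. Capture from the 30,000 × g pellet solves the problem there, but for a fungal protein in roots it is only a promising starting point.

Preparation. One filtered extract will be cleared at 1,000 × g for 10 min and 16,000 × g for 40 min. We will collect successive pellets at 30,000 × g and 100,000 × g, for 1 h each, and immunopurify them separately.

Readout. Eluates representing equal root mass will share one gel and be probed for fungal protein, bait and an ER marker. A claim of association will also require that Golgi and plastid markers and an extracellular control protein be undetectable after capture.

Decision rule. The fraction yielding more fungal protein without ER signal will become the primary sample. If they perform similarly, we will carry both forward.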